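A microbiologist counting infectious Anaplasma would naturally assume that the compartments these bacteria form in cultured cells will still be there tomorrow. In fact, they start emptying before a day has passed, so a next-day count runs low. The remedy is to halt release with a protein-synthesis inhibitor once the compartments are visible.

The difficulty is general. Anything that fills can also empty, and a late inspection shows only what remains.

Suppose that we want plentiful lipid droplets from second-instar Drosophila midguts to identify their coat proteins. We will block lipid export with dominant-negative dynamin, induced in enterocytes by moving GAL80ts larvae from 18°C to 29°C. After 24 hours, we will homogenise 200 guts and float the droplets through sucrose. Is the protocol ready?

This protocol also starts an accumulation and trusts it to last unwatched. The temperature shift corresponds to infection, the droplets to the bacterial compartments, and flotation to the count. If stores drain during the wait, the yield will be poor, and the gradient may be blamed.

Imaging shows that they do drain. Droplets increase within 3 hours of induction and fill most of the posterior midgut by 6, but are strongly reduced by 24. Prolonged dynamin inhibition may impair lipid uptake too, although that is untested.

Unlike the microbiologist, we have no established drug for holding the peak, so we must collect during it. Change the induction to 6 hours, using prewarmed food. Stagger the shifts so that a long dissection session does not leave later batches overinduced, and stain a few siblings with Nile red to confirm loading before running the gradient.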